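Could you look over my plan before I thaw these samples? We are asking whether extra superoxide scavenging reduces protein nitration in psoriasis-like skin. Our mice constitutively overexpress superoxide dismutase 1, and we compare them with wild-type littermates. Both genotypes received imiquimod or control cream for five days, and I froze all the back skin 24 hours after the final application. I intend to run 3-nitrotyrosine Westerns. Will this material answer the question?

Yes, you can use what you have. A next-day harvest causes trouble with a short-acting injected antioxidant such as tempol. Its effect on skin nitrotyrosine appears within half an hour and is gone a day later, which is why one collects about 30 minutes after dosing. Your mice express the enzyme constitutively, so there was no dose to wear off before you took the skin. Your groups are also matched for time since the last cream application.

Go ahead with an ordinary blot. Prepare lysates in 2% SDS with protease inhibitors and run about 50 µg from each animal, spreading the four groups evenly across gels. Measure the full length of each lane, since nitration affects many proteins, and normalize to a loading control such as GAPDH.

Look at the wild types first to see that imiquimod increased the signal. Then test whether that increase is smaller in the overexpressing mice, using the genotype-by-cream interaction. If it is, you have evidence that the extra enzyme limits disease-associated nitration at this endpoint.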